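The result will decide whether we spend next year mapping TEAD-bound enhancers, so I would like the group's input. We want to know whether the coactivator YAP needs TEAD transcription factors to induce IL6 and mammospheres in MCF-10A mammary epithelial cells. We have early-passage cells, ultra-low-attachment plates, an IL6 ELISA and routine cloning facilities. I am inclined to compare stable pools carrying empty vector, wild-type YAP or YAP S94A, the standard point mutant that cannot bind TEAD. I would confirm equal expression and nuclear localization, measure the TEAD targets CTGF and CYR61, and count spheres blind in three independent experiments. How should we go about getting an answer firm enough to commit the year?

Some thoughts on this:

If S94A fails to induce IL6 and spheres, the tempting reading is that TEAD is required. Strictly, though, that shows a need for the YAP surface around serine 94. Another partner could use the same surface, and TEAD binding also helps retain YAP in the nucleus. CTGF and CYR61 would fall under any of these explanations, so they confirm that the mutation works without identifying why the phenotype disappeared. With a year at stake, that gap matters.

Then I consider what happens after the cells are validated. YAP shuttles continuously, and detachment activates LATS kinases, which promote its cytoplasmic retention and degradation. Two proteins that look equally nuclear on a coverslip may diverge after days in suspension, especially when one lacks its nuclear anchor. S94A could then fail simply because too little reaches a different transcription factor. The opposite result is also ambiguous, because excess mutant could occupy cytoplasmic inhibitors and free endogenous YAP or TAZ to act through TEAD.

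Stable pools can drift as cells with favourable expression take over, but early passages and expression checks should contain that. Aggregation can inflate sphere counts, and more cells secrete more IL6, yet ordinary sparse seeding and normalization to cell number handle both. Neither worries me enough to change the design.

What is missing is a test that removes TEAD while leaving YAP intact. If induction survives that, TEAD is probably dispensable whatever the mutant does. The depletion should be brief, so that cells escaping it have little time to take over.

I would keep the three pools and add inducible knockdown of the expressed TEADs in the wild-type YAP and vector cells, using two independent hairpin sets and confirming protein loss, CTGF suppression and viability. I would also repeat the expression and localization checks in suspension. Commit the year only if both the mutation and the knockdown remove induction. I think a misleading mutant result is less likely than not, but too plausible to stake the project on.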